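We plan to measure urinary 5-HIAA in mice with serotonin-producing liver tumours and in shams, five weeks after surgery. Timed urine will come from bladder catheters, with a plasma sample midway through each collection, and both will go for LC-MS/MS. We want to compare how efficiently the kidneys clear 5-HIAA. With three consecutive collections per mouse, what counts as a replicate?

Most people would worry first about urine lost on cage surfaces, but your catheters take care of that.

The design also resembles one where a downstream response stands in for its cause and may miss it, much as cell area can miss enlargement signalling in heart cells derived from stem cells. In mice like yours, 5-HIAA can stay near control levels despite serotonin excess, possibly through diversion to glucuronidation. Findings are mixed, so anyone confirming that excess should check urinary serotonin too.

However, that error requires 5-HIAA to be standing in for something. Your question concerns 5-HIAA itself, measured directly in plasma and urine. Serotonin that never becomes 5-HIAA doesn't enter the calculation.

Go ahead as planned. For each period, multiply urine concentration by urine flow and divide by plasma concentration. Average the three clearances, and compare groups with the mouse as your replicate.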